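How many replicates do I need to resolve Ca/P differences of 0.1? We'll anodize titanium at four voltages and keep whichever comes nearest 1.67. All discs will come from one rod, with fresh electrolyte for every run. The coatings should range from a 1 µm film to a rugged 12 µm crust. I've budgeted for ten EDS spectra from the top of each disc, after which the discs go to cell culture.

Bath ageing would be the usual threat to replication, but fresh electrolyte removes it. The larger difficulty is that your treatment changes the specimens' shape and layering along with their chemistry. If an instrument responds to those too, each group carries its own offset, and replication just tightens the error bars around it.

A spectrum from your thinnest film will blend its whole depth, probably with some of the metal beneath. Your crust may read high as well, perhaps through calcium-rich deposits or absorption of phosphorus X-rays by its relief. A film with no apatite could show 1.6 and beat a good coating showing over 2, with excellent statistics.

Face-on values can exceed cross-section values by up to about 0.5, five times the difference you want to resolve, so budget for discs that you can cut. I'd start with three extra per voltage. Record diffraction and face-on spectra, then make polished sections and run at least one line scan per disc at 12 kV. On thick coatings, take three points per micrometer and average the outermost 2 µm, excluding resin, voids and the inner layer. On the 1 µm film, take ten per micrometer and use 0.5 µm, accepting some mixing.

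Calculate one ratio per scan, since neighbouring points overlap and aren't replicates. Sections match diffraction better, but the evidence is slim and doesn't establish accuracy to 0.1. Check the order against your patterns, and use the disc-to-disc spread of the section values to set the final sample size.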